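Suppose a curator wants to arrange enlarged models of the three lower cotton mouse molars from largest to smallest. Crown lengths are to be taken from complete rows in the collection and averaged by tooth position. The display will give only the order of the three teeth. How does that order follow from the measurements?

Each crown has a maximum length L and width W, giving a rectangular area A = L × W. For any two teeth in a row, it follows that A2/A1 = (L2/L1) × (W2/W1). Length ratios and area ratios therefore differ whenever the widths differ.

That matters when a ratio is compared with a numerical prediction, such as the inhibitory cascade's M3/M1 = 2(M2/M1) − 1. Switching measures shifts both sides, and the cotton mouse third molar goes from above prediction by length to below it by area.

A ranking asks only whether each ratio is below 1. A shorter tooth could overtake its neighbor in area only by being wide enough to make up for its shortness. Average cotton mouse molars do not do this: the first is largest and the third smallest either way.

Lengths are therefore sufficient. Add the lengths at each position, divide by the number of rows, and sort the three means. The curator should arrange the models in that order.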